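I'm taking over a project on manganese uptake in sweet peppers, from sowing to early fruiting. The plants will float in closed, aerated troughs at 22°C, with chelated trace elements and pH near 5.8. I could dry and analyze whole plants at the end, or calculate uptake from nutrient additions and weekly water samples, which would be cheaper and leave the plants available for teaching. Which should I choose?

The cheaper option never observes the destination I care about. It records disappearance, and if material disappears in several ways, the one I name gets credit for them all. I'm reminded of magnetic particles extracted from bacteria and quantified as total iron. A worse extraction can score higher, probably because intact cells come along and their iron is counted too.

For me, the unwanted addition would be manganese that leaves the water but never enters a pepper, making demand look too high. I can only suspect it in this crop. Still, the unrecovered share in other hydroponic crops runs from zero to over half, and can reach about half in floating tomato, eggplant and cucumber at early fruiting. Nobody has established why. Lettuce can show large gaps with chelate, pH 5.8 and other nutrients fully accounted for, so our recipe is no reassurance.

I'll sacrifice the plants. Roots, stems, fruit, young leaves and mature leaves will each get a dry weight and a manganese analysis, and I'll total the products. Writing off a deficit as "in the roots" would be guessing. Adding the manganese still dissolved and dividing by measured inputs will test my suspicion: low recovery, with other elements at 90 to 110%, would point to a manganese-specific loss. For any trough spared for teaching, I'll report only "uptake no greater than depletion", with no standard deduction.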